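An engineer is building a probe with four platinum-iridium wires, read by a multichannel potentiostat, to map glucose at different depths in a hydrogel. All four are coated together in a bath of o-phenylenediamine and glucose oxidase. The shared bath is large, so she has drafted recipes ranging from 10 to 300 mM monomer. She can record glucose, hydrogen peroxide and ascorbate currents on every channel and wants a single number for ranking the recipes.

Each channel detects peroxide made by entrapped enzyme, so its glucose current density follows J = Jmax/(1 + KM/G), where G is glucose concentration. Jmax reflects active enzyme. Well below KM, this becomes J ≈ (Jmax/KM)G.

Ascorbate needs no enzyme. It contributes P × B, where B is the bare wire's current density and P is the fraction passing the film at that concentration. The relative error is therefore

R ≈ P × B × KM/(Jmax × G).

A barrier test measures only P, which stays small even with dilute monomer because the film seals itself. Jmax has no such protection. It can collapse on dilution despite the higher enzyme-to-monomer ratio, raising R by tens of times.

She should therefore rank recipes by R, measured directly as ascorbate current over glucose current at working concentrations. She should start at 300 mM, save material by lowering enzyme toward 1 mg/mL, and dilute monomer only stepwise. Other laboratories' results are mixed and geometry may matter, so she should check each step against several undiluted probes.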